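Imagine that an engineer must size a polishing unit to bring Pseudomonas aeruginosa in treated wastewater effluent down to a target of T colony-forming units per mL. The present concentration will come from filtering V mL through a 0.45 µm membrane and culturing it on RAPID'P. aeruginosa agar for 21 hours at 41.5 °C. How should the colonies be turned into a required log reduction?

Let N be all blue, green, brown and brown-tinged colonies. Brown belongs because most true colonies from effluent show it. On such membranes, about N/3 are other organisms, so N/V mixes them into the design concentration.

Restreak every candidate on the same agar, at most eight per plate, for 21 ± 3 hours at 41.5 ± 1 °C. Roughly N/4 fail, almost all from the false group. The number regrowing, R, is therefore about 3N/4, and the false colonies remaining are about N/3 − N/4 = N/12. Their share is (N/12)/(3N/4), or roughly a tenth, with very few true colonies lost.

Using the observed R, the concentration estimate is R/V, and the required reduction is log10[R/(V × T)].

"Do we actually know why something grows on the filter and then won't on the agar?"

The cause isn't settled. The membrane might shield cells from the selective agents, or neighbouring bacteria might feed them. The calculation depends on neither explanation, so restreak and size the unit from R.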